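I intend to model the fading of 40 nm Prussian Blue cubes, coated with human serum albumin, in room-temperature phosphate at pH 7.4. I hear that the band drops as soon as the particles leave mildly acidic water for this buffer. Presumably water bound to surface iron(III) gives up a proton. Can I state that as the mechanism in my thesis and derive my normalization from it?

You can offer it as a likely explanation, but the identity of the group that titrates is unproven. What you can state outright is that an acid-base equilibrium moves the peak from around 710 to 685 nm and lowers it by about a fifth in seconds. NaOH lowers and shifts the band with no phosphate present, acid moves it back, and the midpoint lies near pH 6.7. The derivation needs only this dependence on pH.

First, write the blank-corrected absorbance at 690 nm as A(t) = k × c(t). Here c is the concentration of intact pigment, and k is its absorbance per unit concentration in your cuvette and medium.

Second, separate the timescales. Mixing changes k within seconds, whereas decomposition reduces c over hours. At steady pH, treat k as constant from the first buffer reading onward.

Third, consider dividing by an equal dilution in water:

A(buffer, t) / A(water) = [k(buffer) / k(water)] × [c(t) / c(water)].

The first bracket is less than one, so even wholly intact pigment would appear partly destroyed.

Fourth, divide by the freshly mixed buffer sample instead. Now k cancels, whichever group is responsible:

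Percent remaining = 100 × A(buffer, t) / A(buffer, 0) = 100 × c(t) / c(0).

Finally, note that c(0) is the amount present just after mixing. Whether acid restores all the absorbance after phosphate is unsettled. To assess this, return a fresh aliquot to the water sample's pH, staying clear of aggregation near pH 5. Correct for the added volume and describe any deficit as possible early loss.

In the thesis, present iron-bound water as a proposal in the discussion, and normalize every run to its own immediate 690 nm reading in buffer.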